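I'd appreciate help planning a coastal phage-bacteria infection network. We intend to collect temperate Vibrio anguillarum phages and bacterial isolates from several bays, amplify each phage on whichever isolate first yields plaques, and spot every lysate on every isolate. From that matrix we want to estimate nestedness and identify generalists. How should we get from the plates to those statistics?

Secure the links first, by growing each plaque-purified phage on at least two hosts, shared across phages where possible. The propagation host can change a phage's number of positive spots severalfold. Under your plan, an apparent specialist could owe its position to the isolate you happened to amplify it on, and nestedness would inherit that accident.

Genomic data won't correct this. Stocks can differ despite identical sequences, CsCl purification and matching annotated restriction-modification systems in their hosts. The particles probably acquire some non-genetic trait from the cells that make them.

Bring all stocks to one titre, such as 10^8 PFU/mL, and place 10 μL on triplicate lawns alongside serial dilutions and uninfected host lysates. Give each stock its own row. Then make two matrices, one for inhibition that the controls do not reproduce and one for plaque formation. Only the second is an infection network.

Calculate nestedness and links per phage using one stock per phage at a time, then repeat with the alternative stocks. Report the spread, and base your ecological conclusions on the patterns that persist.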